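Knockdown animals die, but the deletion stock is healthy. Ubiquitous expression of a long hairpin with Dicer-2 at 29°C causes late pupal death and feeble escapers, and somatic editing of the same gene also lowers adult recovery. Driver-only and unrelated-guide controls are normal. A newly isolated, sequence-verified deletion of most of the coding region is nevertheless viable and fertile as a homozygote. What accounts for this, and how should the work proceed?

I'd provisionally trust the deletion. Many insults make flies sick, so separate artifacts can agree. Long hairpins with Dicer-2 at 29°C invite off-target effects, and guides may cut elsewhere or disturb an overlapping gene, which unrelated guides miss. However, the gene might be essential only at 29°C, or constitutive loss might be compensated.

- First, raise deletion homozygotes and deletion-over-deficiency animals at 29°C, counting eclosion against siblings. Invert vials beforehand so feeble adults aren't lost in the food. Use homozygous mothers to exclude maternal rescue.
- Repeat RNAi and editing in deletion and wild-type backgrounds, comparing survival relative to siblings. Continued death without a functional target means that reagent causes an artifact, while survival supports compensation or, if the guide sites are deleted, damage from cutting.
- Check that no functional isoform or duplicate copy remains.

If the deletion protects against RNAi, confirm specificity with a resistant transgene, outcross to remove suppressors, and test paralogs. If lethality persists, retire that reagent and work from the deletion. Meanwhile, report a requirement for the gene as unconfirmed.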